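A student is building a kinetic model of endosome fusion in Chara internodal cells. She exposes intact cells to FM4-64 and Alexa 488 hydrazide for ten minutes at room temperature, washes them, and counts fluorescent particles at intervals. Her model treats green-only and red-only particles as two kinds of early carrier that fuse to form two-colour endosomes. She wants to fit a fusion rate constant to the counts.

**1. Which assumption needs testing before she fits anything?**

She assumes that colour identifies carrier type. The wall may delay one dye more than the other, so identical vesicles formed at different moments can carry different labels. Her constant could then describe dye arrival instead of fusion.

**2. How should she test it?**

She should let both dyes reach the membrane while endocytosis is halted. After ten minutes of chilling, cells spend 45 minutes on ice in 2 mM Alexa together with 10 µM FM4-64. She washes them ice-cold for ten minutes, confirms that internal puncta are absent, and warms them for about 40 minutes. She then compares two-colour particles divided by all Alexa-positive particles, per cell, against equally chased warm-loaded cells.

**3. When can the fit go ahead?**

It becomes defensible only if single-colour particles survive both detection checks and cold loading extended to a plateau. If nearly all green particles now carry red, her original classes probably reflect staining or detection and cannot supply a fusion rate. That outcome would neither prove the wall mechanism, which has little direct support, nor exclude some sorting.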